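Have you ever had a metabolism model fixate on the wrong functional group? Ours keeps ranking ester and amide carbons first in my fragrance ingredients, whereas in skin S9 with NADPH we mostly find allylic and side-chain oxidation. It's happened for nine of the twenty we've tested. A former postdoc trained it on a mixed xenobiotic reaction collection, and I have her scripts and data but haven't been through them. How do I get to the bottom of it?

My best bet is that the model learned hydrolysis from the mixed collection, which would put ester and amide carbons first. Tally her training reactions by type, then rerank your nine with those carbonyl carbons excluded. If the observed sites rise to the top and hydrolysis is common in her data, retrain on oxidations alone or by enzyme class.

Either way, inspect about twenty training labels for mapping errors, especially dealkylations or hydroxylations assigned to a carbonyl. Without co-reactants, RXNMapper can map a carbonyl oxygen onto the new hydroxyl, falsely labelling that carbonyl. If you see this, relabel by maximum common substructure before retraining. If the labels are sound, check whether terpene-like chemistry is scarce, and try SMARTCyp as an independent fallback.

Before calling the ester predictions wrong, run S9 without NADPH, with and without an esterase inhibitor such as BNPP, alongside a heat-inactivated control. Skin has active esterases, and your method could be missing small acids and volatile alcohols.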